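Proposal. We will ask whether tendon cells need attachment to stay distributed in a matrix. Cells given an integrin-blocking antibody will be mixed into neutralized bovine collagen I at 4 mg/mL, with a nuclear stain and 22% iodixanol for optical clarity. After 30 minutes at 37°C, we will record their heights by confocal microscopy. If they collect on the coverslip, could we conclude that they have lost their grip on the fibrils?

Review. The inference assumes that the most abundant additive affects only the optics. At such levels, even slight chemical interactions can hold back the process under study. Phosphate buffer, for instance, is meant simply to fix pH, but slows the activation of some copper enzymes that cut polysaccharides.

The vulnerable process here is fibril assembly. Iodixanol is known to inhibit it, and even 3% can keep this collagen liquid through your incubation. The protein is undamaged and gels again after dialysis. Your cells would sink or float according to their density, with or without antibody, and you could be attributing their position to lost adhesion when there was no network to grip.

Please cast the cells without iodixanol, include a control antibody, and warm for 30–60 minutes, until the gel holds when tilted. Only then introduce isotonic iodixanol medium, with two or three exchanges, allowing roughly an hour each for a 1 mm layer. Its effect on existing fibrils is unknown, so first compare untreated, soaked and premixed cell-free samples. Only the premixed one should flow.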